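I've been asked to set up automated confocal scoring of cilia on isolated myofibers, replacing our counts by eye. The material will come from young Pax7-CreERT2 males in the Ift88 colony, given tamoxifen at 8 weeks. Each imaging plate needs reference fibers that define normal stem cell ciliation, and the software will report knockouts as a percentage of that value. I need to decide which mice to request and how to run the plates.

Most people would request spare Cre-positive flox/+ littermates, and that is my first thought too. They are plentiful, and one copy of a gene is usually assumed to suffice. But in these cells, at this age and in males, losing one Ift88 copy puts ciliation between wild type and knockout. Changing the microscope won't change that.

If I call the heterozygote value 100%, I divide every knockout value by too small a number, and the cilia loss looks milder than it is. Mixing flox/+ with +/+ also lowers the reference, by an amount that shifts with each plate's mix. I might even loosen the detection threshold to hunt for cilia that aren't there.

So I will work in this order.

1. I'll request at least four Cre-positive mice each of +/+, flox/+ and flox/flox, all littermates on the same tamoxifen schedule. Getting the +/+ animals matters most, even if it means new matings.
2. I'll isolate uninjured fibers, keep each mouse in separate wells, and put every genotype on every plate.
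3. I'll stain for PAX7 to find stem cells and detyrosinated tubulin to find cilia.
4. I'll check the software against manual counts on coded images, then lock the settings before revealing genotypes.
5. I'll calculate one ciliated fraction per mouse and divide it by the plate's +/+ mean.
6. I'll confirm deletion by clear cilia loss in knockouts relative to +/+, then look at the heterozygotes. An intermediate value there is expected and is no reason to retune the software.

I should also tell whoever measures force that heterozygotes recover intermediate strength in the fortnight after gastrocnemius notexin injury, though I can't say the missing cilia are the cause. My request will specify tamoxifen-treated, Cre-positive +/+ males as the reference, with flox/+ reported in its own column.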